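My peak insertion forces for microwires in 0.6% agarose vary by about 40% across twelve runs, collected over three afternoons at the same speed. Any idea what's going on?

The likeliest cause is that the gel differed between afternoons. At 0.6%, agarose is sensitive to water lost during boiling, setting time and temperature, and an uncovered surface dries noticeably within a session. The quickest check is to plot your twelve peaks in run order, marked by day and by wire.

If they cluster by day, or drift within each afternoon, standardize the gel. Weigh the flask before and after heating and replace the lost water, pour to the same depth of at least 10 mm, and store it sealed overnight. Let it reach room temperature and test under a thin layer of the liquid you made it with, zeroing once the wire is wet so the meniscus force doesn't count.

If they cluster by wire or rise with reuse, look at the tips under a microscope. Cut microwires vary a lot in bevel and burrs, and they collect dried agarose. Polish them to a common angle and rinse after every insertion.

If the scatter is just as large with one wire on one afternoon, check for tilt or bowing, keep the free length short and fixed, and space sites about 5 mm from each other and the wall. Also compare the peaks with your baseline noise, and sample at a few hundred hertz or more if the sensor allows, so you catch the brief puncture. Make sure you're always picking the same feature, since the overall maximum may be puncture in one trace and drag at full depth in another.

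If some traces level off after puncture while others climb steeply, the gel may be forming straight cracks in some runs and conical ones, which compress it ahead of the tip, in others. This is uncertain for wires and results vary between labs, so film with dye in the cracks and check withdrawal force for friction before averaging the groups separately.

Some scatter is inherent in gel fracture. If 40% is the full range across twelve runs, that's a standard deviation of only about 12%, and probably nothing is wrong. If it's the standard deviation, do ten insertions with one wire in one fresh gel to find your best repeatability. From then on, interleave the conditions you're comparing within each dish and include a reference wire every session.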